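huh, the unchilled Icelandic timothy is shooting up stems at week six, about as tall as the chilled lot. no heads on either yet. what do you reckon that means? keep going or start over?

Keep going. Unchilled northern timothy often makes tall stems with proper nodes while the tips stay vegetative, so equal height doesn't yet mean equal flowering. Yours may still need cold to head, or head sooner with it, and no heads at six weeks isn't alarming.

For a quick answer, slit a few big tillers from spare plants in each lot and look just above the top node with a hand lens. A tiny cylindrical head in both means they're flowering with or without cold. Heads only in the chilled lot mean cold is helping. If both have plain vegetative tips, check that they're getting 16 hours of light. If it's less, extend it equally for both lots and note the date. If they still won't head, try 20 hours on spares from each lot only, because days that long can replace cold in northern timothy and hide the difference.

Have a look at the temperature log too, since weeks of nights below about 10 to 12 °C could have partly chilled your controls. That or a label mix-up would be my only reason to start over.

Otherwise give them another eight weeks or so, recording each plant's first heading date, its numbers of heads and headless stems, and any that never head. Don't rely on leaf counts, which can match even when cold matters. If both lots head equally quickly and fully, you have a perfectly good result: little chilling requirement at that daylength. If only the chilled lot heads, it needs cold at that daylength.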